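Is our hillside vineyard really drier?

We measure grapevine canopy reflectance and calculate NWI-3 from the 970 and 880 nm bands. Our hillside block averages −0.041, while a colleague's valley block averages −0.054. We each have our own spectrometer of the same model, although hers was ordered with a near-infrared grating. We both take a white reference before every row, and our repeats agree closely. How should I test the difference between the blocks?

Best answer: Most people would run a t-test, trusting the panel to equalize the instruments. However, different gratings can leave an offset at 970 nm that resembles drought. Evidence on its size is limited, so measure yours.

Take both units to the same vines, from well watered to dry, and scan simultaneously with matching geometry, panel, and smoothing. Plot her index minus yours against each pair's average. If the pattern is flat, add the mean difference to your values. If it slopes, use Deming regression. Verify on fresh vines, then compare blocks with calibration uncertainty included.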